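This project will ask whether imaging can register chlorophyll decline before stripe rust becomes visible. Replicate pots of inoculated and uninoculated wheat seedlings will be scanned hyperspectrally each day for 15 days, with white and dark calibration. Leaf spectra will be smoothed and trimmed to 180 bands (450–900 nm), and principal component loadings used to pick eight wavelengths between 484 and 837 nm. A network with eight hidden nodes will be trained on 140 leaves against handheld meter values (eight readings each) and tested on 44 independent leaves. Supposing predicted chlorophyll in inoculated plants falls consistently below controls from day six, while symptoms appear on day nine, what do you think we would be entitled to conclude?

If I imagine this conclusion turning out wrong despite good calibration and a good test on the 44 leaves, where would the fault lie? My first thought is the reduction to eight wavelengths, since principal components favour large sources of variance and could miss something useful. But chlorophyll has broad absorption features, and neighbouring bands are highly redundant. Eight spanning the visible, red edge and near infrared should retain most of the signal, and any serious loss would show in the test. It would also tend to hide an early difference rather than create one.

The step those checks see less well is the move from overall accuracy to a small presymptomatic change. A network could score well by separating green leaves from yellow ones, yet read early changes in leaf structure as lost chlorophyll. For that to overturn the interpretation, those changes would have to supply most of the day-six gap while chlorophyll stayed level. I think that unlikely, because the model is trained on a chlorophyll-sensitive measurement, and stripe rust colonizes the mesophyll for days before producing chlorosis. Some pigment loss before the eye notices it is just what I would expect.

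I also wonder about spores or carrier left on the leaves. That effect should be strongest just after inoculation, so it fits poorly with a gap that opens on day six and persists.

I would therefore conclude that, under these conditions, imaging registered an infection-associated decline in estimated chlorophyll about three days before visible symptoms. The estimate is in handheld meter units, and comparing meter readings between groups on days six to eight would corroborate it directly. The claim applies to groups of these seedlings, and does not extend to diagnosing single plants or distinguishing rust from other causes of chlorophyll loss.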